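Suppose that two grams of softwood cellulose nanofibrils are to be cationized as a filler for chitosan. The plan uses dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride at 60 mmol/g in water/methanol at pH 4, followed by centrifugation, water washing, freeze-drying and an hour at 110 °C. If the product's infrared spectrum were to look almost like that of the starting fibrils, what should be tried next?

Begin by locating the moment at which the coating becomes permanent, and list what happens before it. Here a separation comes first. In any such process, a weak final signal may mean that the reagent left before it could be fixed. Stronger fixing cannot recover it, and a larger dose may simply enrich the waste.

The bath at pH 4 stabilizes silanols, and the cure is supposed to condense them. They probably remain so little condensed that the water carries them off. The tempting diagnoses, too little silane or too cool an oven, would thus waste further batches. The dose is already a large excess, and the solid entering the oven is almost bare.

The next thing to change is the reaction pH. For this silane and these fibrils, pH 4 leaves essentially nothing after washing, whereas pH 6–10 gives cationic products. Choose pH 8, where the product is known to resist ethanol.

Stir 66 g of 3 wt% suspension with 266 mL methanol. Separately, stir 166 mL of 42 wt% methanolic silane in 666 mL water at pH 8 for two hours. Combine, recheck the pH, and stir for 24 hours at room temperature before the original workup. After an ethanol wash, look for bands near 2850 and 1467 cm⁻¹ and a positive zeta potential. Inspect the filler by electron microscopy before casting, because the improved retention comes with some aggregates.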